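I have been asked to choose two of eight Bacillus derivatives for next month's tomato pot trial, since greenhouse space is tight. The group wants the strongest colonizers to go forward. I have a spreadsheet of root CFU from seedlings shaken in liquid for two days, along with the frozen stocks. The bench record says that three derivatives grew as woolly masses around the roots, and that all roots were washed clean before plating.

Taking the top two rows could leave our best colonizer in the freezer. Those woolly masses were probably biofilm, and most of a thick biofilm can come away in a wash. The spreadsheet tells me only what held on. Loose aggregates may also seed other roots, so I need to measure that before allocating pots.

1. I will colonize two sets of at least six matched seedlings per derivative for 48 hours, plus spares for photographs.
2. Every seedling gets two slow dips in fresh medium. Any clumps still attached stay there, since further washing would deepen the bias.
3. I will photograph the spares in their wells and again after dipping, to see which derivatives shed.
4. I will harvest the first set for direct counts.
5. Each intact seedling in the second set goes into fresh medium beside a sterile one, with their identities tracked and no added bacteria. After 48 hours at about 90 rpm, I will dip and harvest the new root.
6. I will measure each harvested root and vortex it for five minutes with glass sand in 1 mL of saline. Under the microscope, I will check for remaining clumps or chains, which depress counts.
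7. From dilution plates, I will calculate CFU/mm = colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).

Then I will rank mean log CFU/mm for each assay. Agreement settles the choice. If the orders differ and the photographs show large losses, the direct counts are lower bounds and I will lean on spread to the new root. If the finalists can be labeled, I will also compete each one-to-one against a common reference.

This approach rests on hydroponic descendants of a single Bacillus strain. Neither assay is known to predict soil persistence or plant benefit, so the pots must answer those questions.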